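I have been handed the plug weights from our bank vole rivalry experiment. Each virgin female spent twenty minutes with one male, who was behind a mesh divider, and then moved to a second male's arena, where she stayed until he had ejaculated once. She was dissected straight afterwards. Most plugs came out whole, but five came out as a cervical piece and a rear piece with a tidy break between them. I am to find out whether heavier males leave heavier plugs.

The first male was behind mesh, so only one male ever ejaculated in each female. That settles whose plugs these are.

Two males and two pieces would otherwise make me stop. When both males mate, a bank vole plug can break neatly somewhere other than the boundary between ejaculates. The cervical piece can hold protein from both, while the rear piece holds just part of the second male's deposit. I would then have to mark both individual masses as missing and get plug size from separate single matings, or from seminal vesicle mass after checking it as a proxy. These trials are already single matings, however, and the females were virgins, so there was no earlier plug to mix with. I can weigh and assign in the ordinary way.

First, I will match each female's record to the male who mated with her and to his body mass.

Second, I will enter the weight of each whole plug directly under that male.

Third, for the five broken plugs, I will keep the position and weight of each piece on record and calculate plug mass as cervical mass plus rear mass. Both pieces are his, and using only one would shortchange him. All five stay in the analysis. The male behind the divider gets no plug entry for that trial.

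Fourth, I will plot plug mass against the mating male's body mass and fit the regression, including male identity as a random effect if any male was used more than once.

Finally, I will inspect the residuals and report the slope with its confidence interval, noting that pieces were summed where a plug had broken.

There is no reason to order labelled diet or schedule further matings, because the weights I have already measure what I was asked about.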